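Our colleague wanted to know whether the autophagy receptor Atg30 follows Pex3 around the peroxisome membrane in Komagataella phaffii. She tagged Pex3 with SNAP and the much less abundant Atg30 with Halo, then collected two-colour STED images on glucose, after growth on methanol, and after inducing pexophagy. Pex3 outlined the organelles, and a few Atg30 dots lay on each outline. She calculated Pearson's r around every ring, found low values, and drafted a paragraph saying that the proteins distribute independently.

The dots show where Atg30 lives, but they do not support that conclusion. Self-labelling tags mark only some molecules, and STED collects few molecules and photons per resolved spot, so a scarce protein's profile largely reflects chance detection.

Observed r ≈ true r × √(q1 × q2), where each q is the fraction of a channel's profile variance that is real. For illustration, fractions of 0.8 and 0.2 reduce 0.6 to 0.24. Changing receptor abundance could therefore pass for changing colocalisation.

The first two steps of the repeat matter most.

1. Move Halo, which tends to label more densely than SNAP, to Pex3. Image it by STED with silicon rhodamine.
2. Fuse Atg30 to GFP and record it confocally, before or interleaved with STED. Check channel registration.
3. Pilot on glucose, where expression is lowest, because the preference for GFP rests on observed signal quality and not on a measured bias. Keep the Atg30-Halo strain to confirm location. Correlate in dual STED only if both profiles are well labelled and reproducible, remembering that repeat frames reveal photon noise but not incomplete labelling.
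4. Trace each peroxisome in the STED channel, sample both intensities along the contour, and calculate r. Report its distribution alongside Atg30 intensity, and compare it with values obtained by circularly shifting one profile.
5. Compare mean Atg30 intensity on exposed membrane with that at peroxisome contacts. One coefficient hides redistribution, and unresolved neighbouring membranes can inflate it.
6. Match growth time and organelle size, since a single large peroxisome can give way to a cluster during growth on methanol.

The result will describe co-distribution at confocal resolution, roughly 250 nm. Near-zero values from dim peroxisomes, or ones smaller than that, still will not establish independence.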